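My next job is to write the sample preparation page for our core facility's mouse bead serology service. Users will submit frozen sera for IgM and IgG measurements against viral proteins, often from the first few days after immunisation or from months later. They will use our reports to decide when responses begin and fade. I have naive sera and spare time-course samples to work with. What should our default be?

Heating serum once at 56°C for 30 minutes comes first, followed by testing at 1:20 against identically prepared negatives. Without it, complement costs mouse bead assays about two- to tenfold in signal at that dilution. I would report weak IgM as negative while strong controls looked fine. Extra dilution would recover plentiful IgG but leave that IgM hidden. Labs don't all get the same result, so I'll compare weak sera and negatives under this and our current preparation. For IgM, weak responses and timing, I'm writing heating in as the default.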